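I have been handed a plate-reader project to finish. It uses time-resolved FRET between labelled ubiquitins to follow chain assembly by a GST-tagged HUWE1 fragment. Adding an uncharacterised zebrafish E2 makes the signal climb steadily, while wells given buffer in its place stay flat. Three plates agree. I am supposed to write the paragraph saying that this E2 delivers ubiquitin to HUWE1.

What do my buffer wells actually remove? They lack both the E2's chemistry and the protein itself. Truncated HUWE1 can make chains alongside an E2 variant that cannot be charged, and FRET would report those chains just as a blot would. The evidence for that behaviour is thin, so I need to check our fragment. More identical plates cannot do that.

I will change the catalytic cysteine to alanine, since serine can still accept ubiquitin, then purify the mutant identically and check its folding. Next I will incubate each form with E1, ubiquitin and Mg-ATP, without ligase, for up to ten minutes. Only the wild type should gain about 8.5 kDa on a nonreducing gel, and reduction should erase that band.

Then both go on one plate at equal concentrations. If the wild type charges and the signal needs its cysteine, I can write "transfer". If both curves rise, the assay is inconclusive, and I will try less enzyme or full-length ligase. Today I can only write that the signal requires the E2 preparation.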